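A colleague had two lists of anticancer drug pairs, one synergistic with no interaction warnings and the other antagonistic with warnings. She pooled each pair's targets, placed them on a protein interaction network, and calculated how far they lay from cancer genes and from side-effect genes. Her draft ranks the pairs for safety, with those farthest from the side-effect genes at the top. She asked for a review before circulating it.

Ranking by shortest-path separation treats closeness as risk, but synergistic pairs without warnings tend to lie closer to both toxicity and cancer genes. Her ranking could therefore favor the flagged pairs. She should instead run a random walk from each pair's targets with restart probability 0.5, keep non-target genes above the elbow of the sorted probabilities, and test that ranking for disease and toxicity enrichment separately. Expect stronger disease enrichment for synergistic pairs, and stronger general toxicity and liver injury enrichment for flagged ones. Cardiotoxicity and neurotoxicity can still point backward.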